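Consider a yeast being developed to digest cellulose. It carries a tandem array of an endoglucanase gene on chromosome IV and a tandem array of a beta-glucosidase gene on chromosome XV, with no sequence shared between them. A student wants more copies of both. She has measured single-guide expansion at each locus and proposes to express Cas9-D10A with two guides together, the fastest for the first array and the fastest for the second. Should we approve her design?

Yes, we should. You may recall that two strong guides can disappoint, and it is worth being exact about when. The trouble arises when they nick the two flanks of the same array. In that arrangement the gain can be less than additive, or vanish, and we would give the strong guide a moderate or weak partner.

Now count the nicks per array in her design. There is one on chromosome IV and one on chromosome XV. Neither array is nicked at both ends, so we have two single-nick expansions taking place in one cell. Deliberately choosing a weaker guide would be expected simply to slow the array it serves. She has also measured the guides where they will act, which is the ranking we want.

She should therefore induce at least three cultures for about three days, alongside a no-guide control, and follow each array with its own qPCR assay. For each, she divides copies gained by generations elapsed. Afterward she confirms the structures with long reads and picks clones by how well they digest cellulose.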